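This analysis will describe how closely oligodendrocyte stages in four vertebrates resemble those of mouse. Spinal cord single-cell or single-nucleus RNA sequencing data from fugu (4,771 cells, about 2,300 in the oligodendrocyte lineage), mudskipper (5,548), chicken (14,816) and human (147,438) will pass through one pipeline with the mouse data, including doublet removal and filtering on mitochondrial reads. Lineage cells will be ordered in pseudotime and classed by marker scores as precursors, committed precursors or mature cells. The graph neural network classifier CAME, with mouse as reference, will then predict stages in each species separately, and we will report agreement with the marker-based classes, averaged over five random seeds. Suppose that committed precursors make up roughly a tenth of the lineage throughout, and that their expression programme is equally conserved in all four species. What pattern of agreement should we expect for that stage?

Let's follow a committed precursor from tissue to score. First it must survive capture and filtering. Because it shares transcripts with both neighbouring stages, doublet removal could mistake it for a precursor stuck to a mature cell. But it also has distinctive markers, such as high GPR17 and BCAS1, and lost cells leave the denominator without becoming disagreements. At a tenth of the lineage, we still have about 230 in fugu, giving a rough sampling margin of five or six percentage points. CAME learns its labels from mouse, so a small query mainly makes the estimate noisier. Averaging seeds won't remove that sampling noise.

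Next we follow its RNA. Nuclear preparations leave cytoplasmic transcripts behind, and genes without an assigned homologue lose their direct link to mouse, which is likelier in the fish. To erase the stage's identity, these losses would have to remove much of its distinguishing programme. That programme spans many genes, we have assumed it equally conserved, and CAME accepts many-to-many homology, so duplicated fish genes can still contribute. With reasonable depth and annotation, we expect modest shifts between species.

Finally, the cell receives two labels, one from marker scores and one from CAME. Both cut a continuum, and this narrow stage has two boundaries, so a small offset moves an appreciable share of its cells into the larger neighbouring classes. This is probably our largest source of disagreement, but it operates in every species.

We should therefore expect broadly similar agreement for committed precursors across all four species, probably below that for precursors and mature cells, with most mismatches falling into those adjacent stages. Fugu and mudskipper should have the least precise estimates, but we have no strong reason to expect a collapse in either or a steady decline with distance from mouse. Gaps of several points would not indicate different conservation.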